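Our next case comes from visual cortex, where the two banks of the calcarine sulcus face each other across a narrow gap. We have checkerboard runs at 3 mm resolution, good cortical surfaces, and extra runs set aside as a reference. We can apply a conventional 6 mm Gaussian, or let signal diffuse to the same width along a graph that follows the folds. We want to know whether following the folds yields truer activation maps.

It is tempting to score those two maps and declare a winner. But every connection we cut also removes a route to voxels we could have averaged. With voxels about as thick as cortex, expect to lose something like two thirds of the averaging, even when the measured width is exactly right. Would a smaller ordinary kernel have done just as well?

We can ask that directly. For each gray matter voxel, scale the smoothing weights to sum to one, square them, add them up and take the reciprocal. Call that N. Choose, for each subject, a Gaussian with the graph's median N. The formula assumes independent noise, so make sure the actual residual variances are close. Now score that Gaussian, the graph and the unsmoothed data against the reference. The unsmoothed data tell you whether smoothing helped at all, and the matched Gaussian tells you whether the folds mattered.

They may well matter, particularly at fine resolution, though how much remains unsettled. Without those controls, any advantage you report might just reflect weaker smoothing.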